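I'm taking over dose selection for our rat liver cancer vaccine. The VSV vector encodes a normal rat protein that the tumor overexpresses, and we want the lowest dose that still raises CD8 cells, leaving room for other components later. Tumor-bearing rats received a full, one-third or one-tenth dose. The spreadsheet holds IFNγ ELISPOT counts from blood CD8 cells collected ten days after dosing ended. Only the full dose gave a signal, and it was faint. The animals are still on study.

I could write down "full dose required," but all I know is which dose shows up soonest. Day 10 suits the response to VSV. In tumor-bearing mice, the response to an encoded self-antigen can strengthen well after that, and a reduced dose can go from undetectable to positive by day 30. Support for that is limited even in mice, so I can't assume it in rats. I can check it with another bleed.

I'll schedule that now for day 30 after the last dose, including irrelevant-antigen vector controls matched for dose and any other treatment, and rule out no dose before then. I need to check our survival curves to see whether the controls will last.

I'll repeat the original plating density and add a lower one. Net spots per million will be (peptide spots − medium spots) × 10^6 / CD8 cells plated. The lowest dose clearly above its day 30 control becomes my provisional choice, and a marginal but rising group gets another bleed. I'll log deaths and compare each rat with its own earlier count, so that losing weak responders doesn't pass for growth.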